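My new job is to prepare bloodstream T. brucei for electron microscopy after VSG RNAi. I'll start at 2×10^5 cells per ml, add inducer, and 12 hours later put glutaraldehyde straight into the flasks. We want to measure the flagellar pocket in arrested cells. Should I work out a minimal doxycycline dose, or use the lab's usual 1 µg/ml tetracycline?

The usual dose is hundreds of times more than arrest requires, which gives me pause. An oversupplied trigger can linger after removal and may keep a response running. That is why recovery experiments in these cells use doxycycline titrated to around 300 pg/ml: leftover inducer could make arrest seem less reversible than it is.

But that needs living cells that are expected to switch off again. Mine stay induced until the fixative kills them. This is an ordinary knockdown, and finding the minimum would gain me nothing.

I'll use 1 µg/ml tetracycline, grow an uninduced flask alongside, and fix both at 12 hours.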